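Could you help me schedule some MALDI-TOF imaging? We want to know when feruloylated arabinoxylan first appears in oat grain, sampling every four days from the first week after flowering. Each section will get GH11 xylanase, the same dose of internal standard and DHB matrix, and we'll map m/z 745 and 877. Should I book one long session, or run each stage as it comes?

Drift between sessions is what most people would ask about, but your internal standard lets you correct for that.

I'd look harder at dating a compound's arrival by a signal at its expected position. In a mixture of related molecules, another can occupy that position first. With the protein LC3B, for example, the gel band taken to mean lipid attachment can appear without any, because a soluble intermediate moves at the same speed.

Your likely impostors are acetylated fragments. In young wheat they are so plentiful that the M+2 isotopes of 743 and 875 swamp the weak feruloylated peaks. I can't say that oat is the same, but if it is, you could date the onset too early on either schedule.

Book a short preliminary session, then. Take adjacent sections of your youngest grain, and digest one with xylanase alone and the other with xylanase plus acetylxylan esterase, checked on a standard for sparing ferulate. Allow three hours at 40 °C in saturated humidity. If the first shows ladders spaced by 42 Da, increase the esterase until the second has none, and use that digest throughout. You can then run stages as they come, scoring ferulate as present only where 745 and 877 persist after 743 and 875 have gone.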